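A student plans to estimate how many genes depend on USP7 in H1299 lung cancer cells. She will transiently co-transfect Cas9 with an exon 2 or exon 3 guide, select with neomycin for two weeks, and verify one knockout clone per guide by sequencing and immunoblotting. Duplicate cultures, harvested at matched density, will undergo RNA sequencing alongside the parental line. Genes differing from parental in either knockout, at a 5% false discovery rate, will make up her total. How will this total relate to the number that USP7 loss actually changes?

The step I would worry about most is picking the clones. H1299 is an aneuploid, heterogeneous line, so each founding cell brings its own copy number changes and heritable expression state, whereas the parental culture averages over many. Even an unedited clone could differ from it at hundreds of genes or more, as a rough estimate. Duplicate cultures capture only variation between flasks, so these differences will pass a 5% false discovery rate. Counting genes from either knockout then adds both clones' peculiarities together.

Selection also does more than enrich transfected cells. Two weeks in neomycin (in practice G418) favours cells that have integrated the plasmid, so the clones may carry insertions and keep expressing the resistance enzyme and Cas9. The parental cells experience none of this. Acute drug stress should fade after withdrawal, but inherited changes will remain, and confirming USP7 loss cannot reveal them.

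In the other direction, duplicates will miss some modest USP7 effects. That offsets part of the excess, although it removes none of the wrongly attributed genes.

Her total will most likely overestimate the number that USP7 loss changes, possibly substantially. She should compare several knockout clones per guide with several non-targeting clones taken through the same transfection, selection and cloning, treating the clone as the replicate. With the present design, genes changing in the same direction in both knockouts make a more credible list, though shared selection effects can remain. Reversal on restoring USP7 would be the best evidence of dependence.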